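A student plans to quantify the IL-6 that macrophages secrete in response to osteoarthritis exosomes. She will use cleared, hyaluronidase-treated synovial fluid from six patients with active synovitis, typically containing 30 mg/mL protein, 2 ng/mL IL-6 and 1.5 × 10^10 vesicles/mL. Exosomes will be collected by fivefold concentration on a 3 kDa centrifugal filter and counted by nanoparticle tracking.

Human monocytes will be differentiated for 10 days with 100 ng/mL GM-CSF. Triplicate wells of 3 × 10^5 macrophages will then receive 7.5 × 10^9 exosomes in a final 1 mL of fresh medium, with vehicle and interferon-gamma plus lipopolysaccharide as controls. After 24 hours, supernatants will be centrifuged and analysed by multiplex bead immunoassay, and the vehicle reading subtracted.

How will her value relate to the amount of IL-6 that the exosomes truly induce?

It helps to follow what else travels with the vesicles. A 3 kDa filter retains IL-6, which is about 21 to 26 kDa, along with nearly every other protein. Fivefold concentration therefore gives about 7.5 × 10^10 vesicles/mL, 10 ng/mL IL-6 and 150 mg/mL protein. Her dose requires 100 microlitres of this, equivalent to 0.5 mL of original fluid, so each well starts with about 1 ng/mL of patient IL-6. Neither centrifuging the supernatant nor subtracting vehicle removes it.

Could the cells clear it within 24 hours? One nanogram is roughly 3 × 10^10 molecules, whereas 3 × 10^5 macrophages with a few thousand receptors each offer roughly 10^9 sites. Even with several rounds of uptake, most should remain. For comparison, I would roughly expect a modest stimulus to induce tens to hundreds of pg/mL, perhaps a few ng/mL. True induction would have to approach 10 ng/mL for the carryover to become a 10% error. That is plausible for her lipopolysaccharide control, but cannot be assumed for exosomes.

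Each well also receives about 15 mg of synovial protein, including other cytokines and matrix fragments from inflamed joints. These could alter IL-6 secretion themselves, so even newly made IL-6 cannot be assigned to the vesicles.

Her value will most likely overestimate exosome-induced IL-6 by about 1 ng/mL, varying by patient, plus any response to soluble components. A true induction of 200 pg/mL would read as roughly 1,200 pg/mL, and inert exosomes would still look active. She should separate vesicles from soluble protein by size-exclusion chromatography before concentrating them, then include each preparation in cell-free wells to measure residual IL-6, and on cells after vesicle depletion to test what activity remains.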